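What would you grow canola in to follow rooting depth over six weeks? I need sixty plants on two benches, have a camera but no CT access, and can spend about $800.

I'd use clear polythene sleeves inside 75 mm PVC drainpipe, cut to 1 m, with one plant each. You can slide the sleeves out to see the roots, and the pipe keeps them dark between viewings. Allow roughly $400 for pipe, $60 for heavy layflat tubing, $150 for medium and $150 for racks.

Fill them with moist sand and sieved loam, about 2:1, packed to the same density, and punch drainage holes in the sealed bottoms. Sow three seeds, thin to one and water with half-strength Hoagland solution. Lean the tubes 25 to 30 degrees from vertical so roots follow the lower wall. Together they'll weigh around 500 kg wet, so check your bench ratings.

Twice a week, slide each sleeve into a length of gutter, mark the deepest tip and photograph it beside a tape measure. At harvest, slit the sleeves and wash out the roots, since visible depth can underestimate true depth.

Canola can reach a metre within six weeks in warm conditions, so use 1.5 m tubes on the floor if final depth is your main trait. Flat rhizoboxes are better for branching and root angles, but sixty would exceed your budget. Whichever you choose, start three pilot plants a fortnight early to check drainage and root visibility.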